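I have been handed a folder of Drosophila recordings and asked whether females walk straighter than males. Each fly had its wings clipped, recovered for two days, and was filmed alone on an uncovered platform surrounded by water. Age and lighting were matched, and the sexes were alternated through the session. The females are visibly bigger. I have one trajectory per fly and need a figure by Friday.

My first question is whether the apparatus could press harder on the bigger sex. That happens in shallow chambers, where people lower the lid to stop flies overlapping. Flies can still walk under 2 mm, but their paths become less straight than under 3 mm, and female locomotion tends to shift more. If I were ordering covered chambers, I would ask for 3 mm and accept some identity swaps.

These flies stood on an uncovered platform. Nothing sat above either sex, so headroom cannot have produced a difference, and I have no reason to request recordings at a second height. With one fly per recording, there are no identities to untangle either.

I will do the ordinary analysis. After checking for lost frames, I will cut the walking tracks into segments of equal duration and divide net displacement by path length in each. I will average those values per fly, plot them by sex, and give the difference with a Welch confidence interval. The caption will state that the wings were clipped.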